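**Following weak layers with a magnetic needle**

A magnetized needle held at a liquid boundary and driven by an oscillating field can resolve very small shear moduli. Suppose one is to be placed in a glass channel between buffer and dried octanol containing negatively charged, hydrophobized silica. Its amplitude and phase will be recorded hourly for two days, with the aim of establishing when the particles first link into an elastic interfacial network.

The needle lies beneath a column of oil loaded with particles much denser than the liquid. Such silica settles out of octanol over buffer, including oil dried beforehand. In a bicone cell the boundary clouds within roughly a day, and the modulus continues upward past the second. Changing the probe does nothing to stop the deposit arriving, so the first appearance of elasticity need not mark an adsorbed network.

Establish the usable period before launching the needle. In glass vessels filled to the channel's oil depth, keep the dispersion for two days as dry oil, saturated oil and dry oil on buffer. Follow the supernatant concentration alongside haze and deposit, since appearance alone may miss the start. Try the condition that remains dispersed longest, and fit all needle measurements, including those at varied amplitude, into the time before settling.

Test adsorption by another route, such as pendant drop tensiometry against particle-free oil. Report a network formation time if elasticity precedes deposition and adsorption is independently supported. In any other case, report that an adsorbed network was not demonstrated.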